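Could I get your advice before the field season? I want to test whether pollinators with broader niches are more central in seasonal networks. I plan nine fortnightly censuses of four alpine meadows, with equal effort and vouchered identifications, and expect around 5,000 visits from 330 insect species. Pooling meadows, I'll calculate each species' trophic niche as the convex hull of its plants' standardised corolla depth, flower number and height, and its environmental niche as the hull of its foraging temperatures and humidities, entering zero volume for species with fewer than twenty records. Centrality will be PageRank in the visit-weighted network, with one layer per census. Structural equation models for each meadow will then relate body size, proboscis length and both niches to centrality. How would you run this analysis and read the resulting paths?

If I imagine this study reaching a wrong answer despite equal effort and sound identifications, I trace it to the number of records per species. Five thousand visits across 330 species averages about fifteen each, and abundances will be strongly skewed. As a rough guess, four fifths of species will fall below twenty records and be assigned zero for both niches, however broadly they really forage.

Those same species will have low PageRank, because in a visit-weighted network it largely follows visit totals. Above the cutoff the link persists, since a convex hull can only grow or stay unchanged as records accumulate. Species seen in more censuses also meet more weather and appear in more layers. Even insects with identical preferences would therefore show a positive relationship between breadth and centrality. Equal field effort cannot remove this, and I think it is easily large enough to generate the whole result.

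Agreement among meadows would not reassure me either, because all four models share the pooled niche estimates and the same bias. Body size and proboscis length could acquire apparent indirect effects simply by correlating with abundance.

As planned, I expect strong positive niche-to-centrality paths that cannot be read as evidence for your hypothesis. I would treat undersampled niches as missing, rarefy the remaining species to a common twenty records, and include log record count and number of active censuses as predictors. I would then rerun the entire analysis on null data, shuffling insect identities among visits within each meadow and census to preserve abundance and phenology, and interpret only paths exceeding that expectation. With perhaps 40–70 usable species, I would fit one simple model accounting for meadow and repeated species. Before the season, I would add independent abundance counts and separate targeted observations of rarer insects. Any surviving path would show an association among adequately sampled species, and will probably be much weaker.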